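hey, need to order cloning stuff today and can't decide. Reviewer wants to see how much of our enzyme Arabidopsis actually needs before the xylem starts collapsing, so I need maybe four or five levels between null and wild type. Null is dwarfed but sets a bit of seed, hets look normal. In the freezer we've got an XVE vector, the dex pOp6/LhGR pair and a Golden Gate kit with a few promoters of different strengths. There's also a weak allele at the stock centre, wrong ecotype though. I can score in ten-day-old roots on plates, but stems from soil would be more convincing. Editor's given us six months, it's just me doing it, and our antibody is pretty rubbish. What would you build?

I'd build the Golden Gate promoter series in the null background. It gives steady expression in soil-grown stems, where even estradiol or dex dosing is difficult, and insertion effects will supply extra levels.

1. Order primers or a domesticated coding sequence, the native promoter, a small tag such as 3xHA with a commercial antibody, and a seed fluorescence marker. Put the tag away from targeting signals.
2. Build the native promoter version plus two or three weaker ones that are active in xylem. Sow hets today for dipping, since the nulls set little seed.
3. Around month three, genotype 60 to 80 T1s per construct to get 15 to 20 nulls, using primers that distinguish the transgene.
4. Around months four to five, section each stem base and measure transcript and tagged protein in the adjacent segment. Plot collapse against expression plant by plant, using qPCR or enzyme activity to anchor to wild type.
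5. Confirm selected lines in T2 roots if time allows.

Hets look normal, so favour lines below 50%. The main risk is that everything rescues, so also order an artificial miRNA and dip wild type in parallel. I'd use pOp6/LhGR only if the reviewer wants timing too, and skip the weak allele because backcrossing would take too long.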